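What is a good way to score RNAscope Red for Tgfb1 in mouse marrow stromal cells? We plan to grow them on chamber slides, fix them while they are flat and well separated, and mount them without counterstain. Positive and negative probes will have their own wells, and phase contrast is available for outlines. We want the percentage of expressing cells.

Best answer: Counting small coloured dots can go wrong when something dark overlaps them, because weak positives then pass for negatives. That happens in marrow sections, where packed, hematoxylin-stained nuclei conceal the red product, and its TRITC/Cy3 fluorescence has to be imaged before a cell is called negative.

Your cells share that origin, but they will have neither stained nuclei nor neighbours pressing over them. Even a dot above a nucleus will lie on a clear background, so ordinary brightfield scoring is appropriate. Find the cells by phase contrast, confirm that the positive probe worked, set a dots-per-cell cutoff from the negative well, and count in brightfield.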